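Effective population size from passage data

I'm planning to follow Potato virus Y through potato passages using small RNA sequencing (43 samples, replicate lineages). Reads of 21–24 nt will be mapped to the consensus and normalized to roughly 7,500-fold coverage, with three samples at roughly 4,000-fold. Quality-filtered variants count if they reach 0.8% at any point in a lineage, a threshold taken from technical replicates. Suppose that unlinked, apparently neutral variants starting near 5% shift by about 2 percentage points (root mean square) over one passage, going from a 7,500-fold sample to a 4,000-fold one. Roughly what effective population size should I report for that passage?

For a haploid virus, one round of drift gives a variance in frequency of p(1−p)/Ne. The standardized change here is 0.02²/(0.05 × 0.95), or 0.0084. Read sampling contributes 1/7,500 + 1/4,000, or 0.0004, leaving 0.0080 and an Ne near 125. The question is whether sample handling supplies much of that remainder.

Extraction reagents, tube surfaces and size selection can lose small RNAs, but have little ability to distinguish alleles differing by one base. Adapter ligases do have sequence preferences, as does the plant's silencing machinery. However, each site is covered by overlapping reads from both strands, and a consistent bias acts at both time points, so it can rescale a variant's frequency somewhat but cannot itself create a shift.

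Reverse transcription and PCR add errors and duplicate molecules, and local coverage is uneven, so nominal depth overstates independent sampling. The expected sampling noise is about 0.43 percentage points. To double the estimate, it would have to reach about 1.45 points, an elevenfold inflation of variance. That is unlikely with abundant viral small RNAs and technical replicates that support calling variants at 0.8%, although that threshold does not directly measure precision at 5%. Even tripling the sampling variance would only raise Ne to about 140.

The value to report is therefore roughly 120–125, described as the variance effective size over the whole passage, including inoculation and systemic spread. The unequal coverage makes little difference.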